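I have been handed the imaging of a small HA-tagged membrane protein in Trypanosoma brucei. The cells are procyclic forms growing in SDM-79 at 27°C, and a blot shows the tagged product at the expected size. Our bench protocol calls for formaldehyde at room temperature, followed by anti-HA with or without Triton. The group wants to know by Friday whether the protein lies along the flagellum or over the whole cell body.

Before I start, is there any reason to distrust this fixation for a small membrane protein?

There would be in bloodstream forms. Their variant surface glycoprotein (VSG) coat appears to become cross-linked over shorter proteins during warm fixation, blocking antibodies even after Triton. With those cells I would chill and wash first, then fix at 0°C.

Mine are procyclics, however, and they have no VSG. That barrier cannot form, so it gives me no reason to change the protocol or add a temperature comparison.

I will wash the cells, fix at room temperature as usual and settle them on coated slides. I will permeabilize half, since the tag may face the cytoplasm, then block and stain both sets. The untagged parental line will show me the anti-HA background, and a secondary-only slide will check the detection reagent. I will use the same exposure throughout and take phase-contrast images to trace the flagellum.

If the signal is weak, I will look at expression level and antibody dilution first. I can book the microscope now.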